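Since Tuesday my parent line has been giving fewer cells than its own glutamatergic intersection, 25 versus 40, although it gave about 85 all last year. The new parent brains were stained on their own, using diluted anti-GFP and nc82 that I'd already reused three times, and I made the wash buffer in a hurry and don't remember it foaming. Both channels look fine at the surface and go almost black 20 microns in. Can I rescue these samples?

Probably, yes. Both channels fading with depth suggests poor antibody penetration, most likely because the buffer lacked Triton, with depleted antibodies possibly contributing.

Float the coverslips off with PBS, wash out the mountant, and permeabilise overnight at 4°C in fresh PBS with 0.5% Triton X-100, which should foam when shaken. Block in 5% goat serum, then give fresh primaries (typically anti-GFP at 1:1000 and nc82 at 1:30) and fresh secondaries two to three days each at 4°C, washing thoroughly after both.

Stain a few new brains alongside as your fallback, especially if the originals are in hardened mountant. Discard the counts of 25, and recount only when nc82 is even throughout the stack. You should be back near 85.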